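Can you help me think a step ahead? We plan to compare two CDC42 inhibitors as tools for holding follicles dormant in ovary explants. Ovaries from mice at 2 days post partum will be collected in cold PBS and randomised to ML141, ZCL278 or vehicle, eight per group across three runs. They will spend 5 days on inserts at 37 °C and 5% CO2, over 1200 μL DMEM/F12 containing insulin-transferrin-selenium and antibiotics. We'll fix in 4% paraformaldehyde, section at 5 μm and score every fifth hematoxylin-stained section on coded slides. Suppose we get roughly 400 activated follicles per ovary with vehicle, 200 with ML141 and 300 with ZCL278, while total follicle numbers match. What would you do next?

Those counts would mean about 50% fewer activated follicles with ML141 and 25% fewer with ZCL278. Matching totals argue against wholesale killing and suggest that more follicles stayed primordial. A selective loss of 200 growing follicles could hide within a total of several thousand, so I would check the existing sections for pyknotic granulosa cells and degenerating oocytes. Without those signs, reduced activation is the likelier reading.

I also considered whether five days without serum, circulation or hormones could distort the comparison. Culture and insulin may shift baseline activation, but neonatal ovaries are small enough to be supplied by diffusion on inserts, and initial activation is locally controlled and does not require gonadotropins. All three groups share those conditions, and you want a tool for explants, so a difference from the living mouse would not change your choice.

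The remaining question is whether the follicles are held in a usable dormant state. An oocyte that is alive but can no longer grow could look primordial at day five. Nothing in your results points to that, but reversibility is the property you need, and a fixed endpoint can't show it.

I would take ML141 forward as the better compound at the tested doses and do a washout experiment next. Treat for five days, fix some ovaries then, and split the rest between continued ML141 and drug-free medium for roughly another five days, with time-matched vehicle controls. Activation should stay low under the drug and resume after washout, with totals preserved. Include a short dose series to find the lowest effective concentration, and stain for nuclear FOXO3 in oocytes and for cell death. An active CDC42 pull-down would confirm target engagement. Keep ZCL278 as a chemically distinct supporting inhibitor, since its smaller effect may simply reflect dose.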